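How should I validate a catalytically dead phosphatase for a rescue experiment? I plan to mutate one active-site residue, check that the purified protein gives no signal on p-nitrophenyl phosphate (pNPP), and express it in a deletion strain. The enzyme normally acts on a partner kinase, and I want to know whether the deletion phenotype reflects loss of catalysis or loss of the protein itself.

Most people stop at pNPP, but a mutant can fail that assay and still dephosphorylate its real target. The H64A mutant of the phosphatase Php1 does exactly this in vitro. Rescue by such a protein could be mistaken for scaffolding.

Make several active-site mutants and incubate each with the phosphorylated kinase, alongside wild-type and no-enzyme reactions. Use conditions in which wild type removes the phosphate, then blot for phosphorylated and total kinase. Discard any mutant that lowers their ratio, and do your rescue with one that matches the no-enzyme reaction.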